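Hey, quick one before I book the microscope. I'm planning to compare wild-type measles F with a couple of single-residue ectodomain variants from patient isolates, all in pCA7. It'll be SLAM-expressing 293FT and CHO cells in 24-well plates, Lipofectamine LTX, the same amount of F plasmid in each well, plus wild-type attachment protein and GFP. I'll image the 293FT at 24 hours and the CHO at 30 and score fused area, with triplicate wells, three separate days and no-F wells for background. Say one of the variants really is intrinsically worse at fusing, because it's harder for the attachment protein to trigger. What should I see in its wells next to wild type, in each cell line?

Fused area reflects how often the attachment protein successfully triggers F at contacts with SLAM-bearing neighbours. With receptor and attachment protein held constant, a harder-to-trigger F should open fewer fusion pores and recruit cells more slowly.

Equal plasmid does not guarantee equal cleaved F at the surface, since one ectodomain substitution can alter folding or transport. That difference would not cancel against wild type or the no-F background. To hide a substantial triggering defect, however, the variant would need a compensating excess at the surface, and nothing here suggests one. Lower expression would deepen the deficit. Surface F and cleavage therefore need measuring before an observed deficit is attributed to triggering, but they are unlikely to reverse this prediction.

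Differences in transfection efficiency and imaging time largely cancel when each variant is compared with wild type in the same line. Saturation is the exception: highly transfectable 293FT cells may fuse so extensively by 24 hours that a mild variant catches up. This matters if wild-type wells are almost completely fused or detaching, in which case an earlier image will separate them better.

The variant should give smaller, probably fewer, GFP-positive syncytia and less fused area than wild type in both 293FT at 24 hours and CHO at 30 hours, with more green cells remaining single. A partial defect should stay above the no-F background, while a severe one will approach it. The direction should agree between lines, although the size of the reduction may differ.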